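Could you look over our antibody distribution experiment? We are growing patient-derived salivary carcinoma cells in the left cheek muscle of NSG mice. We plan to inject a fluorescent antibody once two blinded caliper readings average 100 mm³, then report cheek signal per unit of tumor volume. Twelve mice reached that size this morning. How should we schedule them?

A mouse cheek can measure 100 mm³ by caliper while holding almost no tumor, because the jaws also span muscle. Both your entry rule and your denominator are therefore unreliable, despite blinding.

Schedule CT first. Have software mirror each head, subtract the healthy cheek and sum the excess. Inject only mice well above the detection floor and rescan error, and divide signal by imaged volume. Your model is untested, so check tumor-free cheeks blind with both tools. Without imaging, inject on a fixed day and abandon the caliper-based ratio.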